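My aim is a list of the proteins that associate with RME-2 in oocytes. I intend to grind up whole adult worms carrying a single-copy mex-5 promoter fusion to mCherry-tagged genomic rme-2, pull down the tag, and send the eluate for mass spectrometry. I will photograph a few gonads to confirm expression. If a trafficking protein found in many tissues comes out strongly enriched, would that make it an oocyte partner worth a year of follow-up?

The usual reasoning is that a germline promoter makes the bait germline-only, so anything it captures comes from germ cells. The flaw is that this kind of rme-2 construct can also give intestinal signal. Grinding whole worms pools the bait from every tissue, so my hit might be an association in the gut.

Before growing large cultures, I will photograph entire transgenic adults and untagged adults of equal age, with the same settings, in red and one other channel. Gut granules autofluoresce, so I need to compare intestinal cells clear of the gonad between the strains. A clear surplus confined to red means that tagged material is present. A match in brightness and pattern lets me proceed.

If there is a surplus, I will first try cDNA with synthetic introns at the same site, since the native introns are one possible cause. I will then recheck gut signal, germline brightness and mutant rescue. The year of follow-up goes to a candidate recovered from a rescuing line with no detectable gut tag.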